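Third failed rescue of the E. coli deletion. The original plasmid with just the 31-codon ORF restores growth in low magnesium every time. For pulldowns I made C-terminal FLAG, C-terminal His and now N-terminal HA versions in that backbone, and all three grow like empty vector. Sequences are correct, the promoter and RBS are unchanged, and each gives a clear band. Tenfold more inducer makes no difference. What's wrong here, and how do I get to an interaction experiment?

Most likely the tags themselves inactivate the peptide. Even a short tag is a large addition to 31 residues, and both ends may be needed for binding or membrane insertion. Clear bands and no response to more inducer argue against insufficient expression. Less likely, the tags disrupt a functional RNA or overlapping ORF. Test that with two versions of the untagged plasmid, one synonymously recoded and one with a stop at codon 2, since a later stop could leave an active fragment. If the peptide is responsible, only the recoded one should rescue.

I would stop making terminal fusions and put the tag on the partner. If you have candidates, such as MgtA or PhoQ given the phenotype, confirm that they work when tagged, then pull them down and detect the untagged peptide by targeted MS. If the peptide is hydrophobic, start with membranes solubilized in 1% DDM. Check that trypsin would give a detectable fragment.

Without candidates, raise an antibody against the peptide and immunoprecipitate from the rescued strain in low magnesium, with the empty-vector deletion as your control. Alternatively, incorporate the photocrosslinker Bpa by amber suppression at several positions and keep variants that rescue. Check that rescue depends on Bpa, since the peptide ending at the amber codon might itself be active. Crosslinking captures weak contacts, though you still need the antibody or a tagged partner for enrichment.

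A small alanine scan would identify tolerant positions and supply an inactive control. If the biochemistry stalls, select suppressors of the deletion in low magnesium and sequence them for candidates.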